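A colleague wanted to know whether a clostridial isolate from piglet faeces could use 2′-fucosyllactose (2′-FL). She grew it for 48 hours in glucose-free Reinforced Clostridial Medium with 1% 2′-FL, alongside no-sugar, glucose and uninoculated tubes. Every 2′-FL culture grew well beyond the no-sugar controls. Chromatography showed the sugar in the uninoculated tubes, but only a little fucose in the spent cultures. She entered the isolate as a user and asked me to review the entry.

Most people would first compare growth with and without the sugar in one broth, and here one broth is enough. The trouble arises with negatives, because this medium can hide 2′-FL use even when glucose supports good growth. A flat result would have called for a residual sugar measurement and a test in yeast-Casitone medium. Her isolate, however, grew more and removed the substrate, so its use was plainly visible. The leftover fucose fits consumption of the lactose portion. The entry stands, with the medium and extent of consumption stated.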